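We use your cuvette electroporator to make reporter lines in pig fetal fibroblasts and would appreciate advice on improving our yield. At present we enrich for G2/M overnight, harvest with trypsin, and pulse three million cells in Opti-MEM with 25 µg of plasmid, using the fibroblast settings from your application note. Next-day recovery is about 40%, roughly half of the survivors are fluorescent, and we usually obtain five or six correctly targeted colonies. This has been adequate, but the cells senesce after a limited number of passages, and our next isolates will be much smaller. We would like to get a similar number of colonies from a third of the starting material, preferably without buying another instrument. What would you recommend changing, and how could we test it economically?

I would first retune the pulse or drop the overnight enrichment. Nocodazole arrest can make fibroblasts much more sensitive to electroporation, while adding little knock-in. If you keep it, limit it to 15 hours and try 75%, 85% and 100% of your voltage, choosing whichever gives the most live fluorescent cells.

Alternatively, pulse untreated cells at your usual settings with 70 µg/ml nocodazole in the cuvette, plate drug-free, and change medium after 15–18 hours. This may raise plasmid knock-in severalfold. Both effects vary between labs, so check them in your cells.

Also use less plasmid, since DNA toxicity probably contributes. Pulse one million cells in 100 µl with 5–8 µg of endotoxin-free DNA, preserving field strength if you change cuvette gaps.

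For better targeting, deliver Cas9 as a ribonucleoprotein, starting near 100 pmol with a slight excess of guide, plus 3–5 µg of donor that cannot be recut. Try 1–2 µM M3814 for 24 hours afterward to favor homologous repair. It can promote large deletions, and nocodazole aneuploidy, so check the locus and karyotype.

Growing cells in 15% serum with 5 ng/ml bFGF, ideally at 5% oxygen, should help more clones expand before senescence.

Using an expendable isolate, compare your current mix with reduced plasmid and with ribonucleoprotein, each with and without enrichment at its best voltage. Add cuvette nocodazole and a matched DMSO control. Split each cuvette afterward to test M3814. Measure knock-in by junction digital PCR after a week, plate 200 cells per dish to check colony formation, then clone from the best two conditions. Judge by correct colonies per million starting cells.

If yield still falls short, an AAV6 donor is a good next step for inserts under about 3 kb.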